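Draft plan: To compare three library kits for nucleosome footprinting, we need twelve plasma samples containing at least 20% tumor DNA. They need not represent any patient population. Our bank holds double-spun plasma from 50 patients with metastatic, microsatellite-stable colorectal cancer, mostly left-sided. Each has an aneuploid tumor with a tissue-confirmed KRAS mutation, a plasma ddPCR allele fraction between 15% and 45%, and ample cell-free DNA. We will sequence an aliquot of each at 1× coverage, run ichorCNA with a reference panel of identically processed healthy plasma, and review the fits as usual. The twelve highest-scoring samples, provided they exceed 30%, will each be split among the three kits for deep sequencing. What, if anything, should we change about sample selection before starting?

You need twelve samples above 20% tumor DNA, so first ask what the bank is likely to contain. With one mutant KRAS copy out of two, allele fractions of 15% to 45% imply roughly 30% to 90% tumor DNA. Gain of the mutant allele or loss of the normal one would lower those figures, so the conversion is loose, but this still looks like a rich bank.

Now consider whether 1× coverage is enough. With far fewer reads, counting noise would blur the copy number steps. With many more, the benefit would flatten, because large genomic bins are already well measured and the remaining uncertainty lies mostly in fitting ploidy. Aneuploid tumors at these fractions should give strong signals, and your matched healthy panel addresses processing bias. A wrong ploidy solution remains possible, but you already review the fits and have ddPCR as independent support.

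Picking the highest twelve of fifty does favor estimates that erred upward. If your cutoff were 20%, that could admit inadequate samples. If it were 60%, you might reject good material for little gain. At 30%, a sample must be overestimated by more than half its true value to fail your requirement, and the top twelve will probably sit well above that cutoff.

Could very high tumor content itself mislead? It might make tumor footprints easier to see than in typical patients, and the ranking may favor tumors with pronounced copy number changes. But you do not need a representative group, and every kit receives the same DNA, so those features are shared within each comparison. Differences in fragment recovery and coverage bias should remain visible.

Finally, splitting a scarce sample three ways could leave too few unique molecules for deep sequencing. Your samples have ample DNA, so that gives no reason to select differently.

I would change nothing about sample selection and proceed with the fit review you already plan. I am quite confident that it will deliver twelve samples above 20%, even though their exact tumor fractions will remain estimates.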